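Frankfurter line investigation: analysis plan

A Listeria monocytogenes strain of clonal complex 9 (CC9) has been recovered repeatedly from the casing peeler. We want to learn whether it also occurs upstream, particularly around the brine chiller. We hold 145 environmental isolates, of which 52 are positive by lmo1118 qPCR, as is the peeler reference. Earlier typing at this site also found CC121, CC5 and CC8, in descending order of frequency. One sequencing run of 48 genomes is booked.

The 93 negatives remain eligible, because the peeler clone may include members without lmo1118. Discarding them could conceal an upstream source.

They will be tested for CC121, then CC5, then CC8, leaving the pool only upon clear assignment. Known positives and negatives at comparable DNA input will fix each cycle threshold cutoff just beyond the early true positives. Weaker signals will not count.

After species confirmation, unassigned isolates will fill the run first, followed by marker positives spanning sites and dates. Matches will rest on whole-genome distance, and unsequenced candidates will be reported as unresolved.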